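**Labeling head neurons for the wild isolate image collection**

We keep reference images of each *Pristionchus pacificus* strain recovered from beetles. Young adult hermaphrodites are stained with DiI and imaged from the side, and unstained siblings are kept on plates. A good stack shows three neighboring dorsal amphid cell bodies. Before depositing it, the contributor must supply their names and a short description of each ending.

1. Identify ADL first, using its branched axon that enters the nerve ring laterally without joining the amphid commissure. This route is better evidence than staining, which can change between homologs.
2. Stain siblings with DiO as a check. Within this trio, only ADL, the rear cell, should fill.
3. Working toward the nose, provisionally assign ASK and then ADF. The *C. elegans* order would mislabel every cell, because ASI stays unfilled here while putative ADF fills.
4. Describe endings after naming, since cilium number alone is ambiguous. Expect two cilia on an enlarged base for ADF and one each for the others.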